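A trawler's transmitter goes quiet outside the harbour and wakes after the boat has left again. Software that requires a position inside the port sees no visit, so it joins two fishing trips into one long voyage.

Or take drug modellers who keep only receptor models reproducing a compound's known pose. They can lose their best model, whose odd pocket possibly suits other compounds better. Both have made a usual sign into a compulsory one.

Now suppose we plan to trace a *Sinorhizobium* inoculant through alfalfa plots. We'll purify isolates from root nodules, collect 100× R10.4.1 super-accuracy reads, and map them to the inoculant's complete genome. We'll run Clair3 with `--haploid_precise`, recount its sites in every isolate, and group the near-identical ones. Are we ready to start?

Notice that we too have a compulsory sign, so true cases without it will go missing. Our port signal, our known pose, is the label "homozygous". In Enterobacterales, Clair3 calls some good SNPs heterozygous, we don't know why, and this option throws them away. We should suspect that here. Sites lost in every carrier would make close native relatives look more like our inoculant.

So add BCFtools first. Pool both callers' sites and recount everywhere, demanding a clear majority on each strand. Rerun Clair3 without the option to see whether disputed sites were labelled heterozygous, but don't admit all such calls, or you risk more errors than you fix. Then validate against Illumina for this species, and check marginal groups with polished assemblies.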